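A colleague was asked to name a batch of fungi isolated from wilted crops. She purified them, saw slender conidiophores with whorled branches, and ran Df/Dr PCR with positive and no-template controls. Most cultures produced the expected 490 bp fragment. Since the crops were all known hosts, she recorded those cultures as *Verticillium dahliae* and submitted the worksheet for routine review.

The worksheet supports only provisional names. Df/Dr can readily amplify a fragment of that size from *Gibellulopsis nigrescens*, which has similar morphology and overlapping hosts. Her three observations could therefore all agree for the wrong fungus. *V. isaacii* and *V. longisporum* A1/D1 can also give the band. Her controls show that the reaction worked and the reagents were clean, but say nothing about which other species amplify.

She should complete the work as follows, giving priority to the sequencing.

1. Change each entry to "presumptive *V. dahliae*; *G. nigrescens* not excluded".
2. Amplify and sequence ITS with ITS1/ITS4 from every culture to be named, however convincing its band. Redo poor reads, and purify again wherever a culture is mixed.
3. Align the reads with authenticated references for *G. nigrescens* and all ten *Verticillium* species. Trim to equal length, construct a tree with bootstrap support, and root it on *Gibellulopsis*. A database search is insufficient because true *V. dahliae* often matches entries labelled *V. longisporum*.
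4. Run A1f/A1r with a positive control. The hybrid *V. longisporum* gives 310 bp, whereas *V. dahliae* gives nothing. This catches lineage A1/D3, which carries *V. dahliae*-type ITS, but does not exclude *Gibellulopsis*.
5. Accept the name when the read groups with *V. dahliae* and a valid A1 test is negative. Allow minor ITS variation, and let a clean sequence overrule Df/Dr.
6. Inspect resting structures. *V. dahliae* makes microsclerotia and *G. nigrescens* only chlamydospores, although either may fail to form them. Sequence actin or elongation factor 1-alpha if placement remains unclear.

The cross-reaction is unexplained, rests on limited evidence and may vary with conditions. If she keeps Df/Dr as a screen, she can check it with known *G. nigrescens* DNA. Microsatellites can corroborate a name, but neither they nor LAMP should replace sequencing. This procedure applies to pure cultures, and soil or plant extracts need other methods.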